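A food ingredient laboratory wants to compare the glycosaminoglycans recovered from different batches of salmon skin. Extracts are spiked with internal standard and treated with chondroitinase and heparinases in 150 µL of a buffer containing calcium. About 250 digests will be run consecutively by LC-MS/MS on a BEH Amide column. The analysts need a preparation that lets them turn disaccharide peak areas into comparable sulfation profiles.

Bring each finished digest to 2.5 mM EDTA before heating it. The reason follows from how a peak area becomes a concentration.

Isomeric disaccharides share a mass and often fragments, so their measurement relies on separation. An integrated area equals the target's signal plus whatever its neighbor contributes within the same window. As resolution falls, that second term grows and distorts the profile. Without EDTA, BEH Amide resolution reportedly falls quickly, presumably because of calcium. Heating and ultrafiltration deal with protein but leave that ion in solution. It must therefore be bound, once the enzymes no longer need it.

The dose follows from two balances. First, digest calcium equals buffer calcium plus extract calcium × extract volume / digest volume, and EDTA must exceed this together with magnesium. Second, adding volume v of a stock at C mM to volume V requires Cv = 2.5(V + v). Thus v = 2.5V/(C − 2.5), or 3.85 µL of 100 mM stock here.

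Protein removal comes next. Hold the sealed plate at 95 °C for 10 minutes, spin for 5 minutes near 3,400 × g, and spin the supernatant likewise through a 30 kDa regenerated cellulose plate. Polyethersulfone and polypropylene can contribute PEG-like ions, so screen water and acetonitrile washes of any filter beforehand for a 44 Da ladder. Diluting 1:1 with acetonitrile in glass inserts leaves 1.25 mM EDTA.

Comparable areas also require identical handling of standards and blanks, a column conditioned to stability with processed extract pool, and repeated controls for retention, width and resolution. Measure suppression with and without EDTA on a spare column. If it is serious, trim the excess or send the EDTA window to waste.

This argument rests on limited, unquantified observation and an unoptimized dose. Salmon extracts require validation, and the benefit may not extend to other column chemistries or calcium-free preparations.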